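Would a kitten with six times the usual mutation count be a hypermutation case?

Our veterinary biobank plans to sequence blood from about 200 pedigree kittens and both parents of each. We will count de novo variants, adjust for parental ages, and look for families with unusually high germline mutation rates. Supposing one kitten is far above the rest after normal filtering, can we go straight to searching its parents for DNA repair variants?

Look at where its calls fall first. In human blood trios, when most of a parent's blood cells lose the transmitted allele across a region, inherited variants there look new. This yields hundreds of false calls that normal filtering leaves in. Cats are untested, so run the same check without assuming how often it will be the explanation.

Plot each outlier's calls by position. If they cluster on one chromosome, calculate each parent's ratio of heterozygous to homozygous genotypes within the cluster. Look for a drop in one parent, together with low-level alternate reads in that parent at the called sites. Where the cluster and the drop coincide, the calls are probably inherited, and you should exclude the trio.

Inspect reads and data quality for the other outliers. Then refit your age model without the artifactual and poor-quality trios, which distort it and can hide real cases. Use a negative binomial model with an identity link, testing studentized residuals against a t distribution with N − 3 degrees of freedom at P < 0.05/N for N trios. Search for repair variants in the families that come out high in that fit.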